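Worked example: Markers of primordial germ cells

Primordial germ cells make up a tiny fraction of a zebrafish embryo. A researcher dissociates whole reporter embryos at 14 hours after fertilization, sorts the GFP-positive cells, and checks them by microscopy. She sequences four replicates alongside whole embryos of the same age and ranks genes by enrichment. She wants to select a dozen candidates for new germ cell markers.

Rankings of this kind can mislead when the animals have differentiated digestive organs. In larvae, a few pancreatic cells may pass both the gate and a visual check, and their abundant, exclusive enzyme transcripts can push real markers far down the list.

These embryos, however, are 14 hours old. They have no differentiated exocrine pancreas, so that source of misleading hits is absent. There are no viscera to remove, and the researcher can work from the top of the ranking in the ordinary way.

She keeps genes that are consistently enriched across replicates and expressed strongly enough to detect with a probe. She reviews likely dissociation stress genes, and confirms that established germ cell markers such as ddx4 and nanos3 are enriched, as she would for any sort. She then takes the twelve highest-ranking new candidates and performs in situ hybridization on intact embryos of the same stage. Those that stain the germ cells selectively are her markers.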